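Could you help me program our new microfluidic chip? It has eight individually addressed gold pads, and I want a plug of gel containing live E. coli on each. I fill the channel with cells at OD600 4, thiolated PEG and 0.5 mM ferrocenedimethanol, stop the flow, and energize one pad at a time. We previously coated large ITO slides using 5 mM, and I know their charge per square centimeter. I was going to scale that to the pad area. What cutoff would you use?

Go back to 5 mM at +0.8 V, and confirm growth on the chip before setting any cutoff. At 0.5 mM, the bacteria probably reduce oxidized mediator about as fast as you supply it. A pad can then reach the scaled charge while remaining nearly bare.

1. Use separate fillings spanning 0.5–5 mM, with cells, and deposit for 10–120 s. Reload as needed so that every pad has the same settling time.
2. Include about 0.1% fluorescently tagged PEG, flush the channel, and measure plug height and cell count confocally.
3. Plot both against Q = ∫I dt for each concentration. Compare equal-charge pads, noting Q/(area × time).
4. If height stalls as charge accumulates, increase the mediator. Raising the voltage is unlikely to work. The cause is inferred, so check whether bacteria-sized inert beads allow gelation.
5. Choose a concentration safely above the stall, then set height through duration.

Expect difficulty below roughly 2 mM, but that guide comes from one formulation on ITO. Your gold pads need their own threshold.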